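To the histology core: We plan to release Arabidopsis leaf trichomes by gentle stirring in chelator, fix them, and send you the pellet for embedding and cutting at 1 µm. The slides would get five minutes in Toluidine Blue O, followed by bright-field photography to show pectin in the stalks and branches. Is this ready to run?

Reply: A short stain on gently handled cells made me pause. When a reagent has to cross an undamaged covering, it may arrive too late, and whatever lies beneath seems to be missing. Whole stirred trichomes mostly stay pale after five minutes in this dye, probably because their walls admit it slowly. They need about an hour before anyone should suspect pectin loss.

That delay, however, requires something standing between dye and target. At 1 µm, our knife will pass through the walls and expose their interior on the face of each section, however gently the cells were collected. A few minutes is the normal time for sections, so send the pellet and we will stain as you propose.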